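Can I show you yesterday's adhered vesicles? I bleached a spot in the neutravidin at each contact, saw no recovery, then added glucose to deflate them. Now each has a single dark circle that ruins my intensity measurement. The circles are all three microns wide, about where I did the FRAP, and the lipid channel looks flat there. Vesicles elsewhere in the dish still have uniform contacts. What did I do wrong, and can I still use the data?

Those circles are almost certainly your bleach spots, given their position, identical size and flat membrane. Neutravidin in a dense contact can be practically immobile at rest, so the mark stays. Your only slip was bleaching the contacts you also wanted to measure, and much of the data should be usable.

1. Overlay the saved FRAP regions on the images from just after bleaching and after glucose. A match settles it, whereas a fluid pocket should show lifted membrane in a z-stack.
2. Mask each circle with a margin of about a micron, and measure the same remaining region before and after deflation. Report background-subtracted mean intensity, since the total is compromised.
3. Compare with the unbleached vesicles in that dish at the same settings. If the masked contacts are dimmer, or too little area remains, use the unbleached ones for endpoint intensity and keep the bleached ones for contact area.
4. Next time, do FRAP on separate vesicles or after the deflation movie. Bleach a spot outside the contact too, to check that the neutravidin is mobile there.

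Keep the FRAP result, because it shows that the neutravidin barely diffuses. Fluid pockets can still push such bonds aside, since stretching drives them far harder than diffusion does. If you were hoping for pockets, the uniform neighbours suggest none persisted, so try less biotin or a larger glucose step and record as you add it. In dense contacts, look for small dark holes near the edge.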